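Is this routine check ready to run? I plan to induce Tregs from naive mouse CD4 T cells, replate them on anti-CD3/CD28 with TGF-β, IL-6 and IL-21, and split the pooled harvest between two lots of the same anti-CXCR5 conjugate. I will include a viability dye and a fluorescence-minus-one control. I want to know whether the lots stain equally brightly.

Best answer: Driving a second trait can erase a freshly induced first one, which matters whenever the conclusion needs both. Here, most CXCR5+ cells will lack FoxP3. Anyone wanting double-positives should instead give naive cells only TGF-β, anti-IFN-γ and anti-IL-4 for 3.5 days, neither adding nor blocking IL-2.

Your comparison, however, needs only cells bearing CXCR5. Both tubes come from one pool, so losing FoxP3 cannot favour either lot. Go ahead with the culture as planned. Stain equal cell numbers at matched antibody concentrations, acquire with identical settings, and compare the separation between positive and negative live cells.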